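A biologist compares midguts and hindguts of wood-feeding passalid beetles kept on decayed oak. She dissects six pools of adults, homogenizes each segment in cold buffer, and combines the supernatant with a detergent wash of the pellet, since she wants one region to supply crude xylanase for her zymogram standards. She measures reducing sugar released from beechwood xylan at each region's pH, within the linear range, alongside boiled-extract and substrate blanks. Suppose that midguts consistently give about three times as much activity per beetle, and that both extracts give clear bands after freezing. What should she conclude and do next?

The midgut of a passalid is long and bulky, so a threefold advantage per beetle could simply reflect more material. If it weighs three times as much as the hindgut, activity per milligram would be equal. That would matter for a claim about enzyme concentration, but the purpose here is supply, and the cost is counted in beetles dissected. Ten midguts provide what would take about thirty hindguts.

Hindgut enzyme could be underestimated if it clings to wood particles or microbes, although the detergent wash addresses much of that risk. To erase the difference, about two thirds of the hindgut activity would have to remain in the pellet even with complete midgut recovery, and enzyme that resists extraction would be of little use in a standard anyway. Sugars from digested oak could inflate the readings, but the boiled-extract blanks account for those already present, while the substrate blanks cover the xylan's own reducing ends. Assaying each region at its own pH is reasonable, and a consistent threefold gap across six pools, within the linear range, is unlikely to come from pipetting or dissection errors of ten or twenty percent.

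The remaining concern would be that activity in a tube might not survive midgut proteases, storage or electrophoresis. Clear bands from frozen extracts answer that directly.

She can conclude with good confidence that the midgut is the better source of extractable crude xylanase per beetle under these conditions, without implying who makes the enzyme or where most xylan is digested in life. She should pool midgut extracts prepared the same way, freeze them in aliquots and use them as her standards.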